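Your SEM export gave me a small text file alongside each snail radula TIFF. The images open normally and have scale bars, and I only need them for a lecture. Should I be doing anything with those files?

No, you don't need to do anything with them for a lecture. They are almost certainly metadata files, which record the microscope settings for each image, such as accelerating voltage, working distance, detector, magnification and pixel size. Your TIFFs open independently, and the scale bars you can see will go into your slides with them.

I'd leave the text files in the same folder as the originals, with matching names. They take up almost no space, and the settings are handy if you later want to measure teeth or write a methods section. Any text editor will open them if you're curious.

For the slides, work on copies of the images. TIFFs usually go straight into PowerPoint or Keynote, but if one displays oddly or makes the presentation too large, save it as an 8-bit PNG. Resize with the proportions locked, so the teeth keep their shape, and the scale bar will stay correct at any size. If you want to crop off the data strip, first draw a line exactly over the original bar, move it onto the picture, label it and group it with the image before resizing. A thick line with large lettering is also easier to read from the back of the room.

When you tell the audience how small the teeth are, go by the scale bar, since any printed magnification no longer applies once the image is projected.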